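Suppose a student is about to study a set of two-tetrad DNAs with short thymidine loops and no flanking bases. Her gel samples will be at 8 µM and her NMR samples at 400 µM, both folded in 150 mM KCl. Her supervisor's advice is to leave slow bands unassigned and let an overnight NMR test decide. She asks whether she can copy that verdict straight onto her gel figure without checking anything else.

She can trust the test for the sample in the tube, but she needs more before labelling the gel.

The advice starts from a real effect. Some of these DNAs form monomers and still lag slightly behind unfolded strands, in the company of multimers. The test is sound as well. Put the DNA into D2O, and a two-tetrad monomer's imino signals are gone immediately. A multimer still shows several in the morning.

Now look at her concentrations. They differ fiftyfold. A DNA can be multimeric at 400 µM and mostly monomeric at 8 µM, so surviving peaks could lead her to the very mistake she hoped to avoid. She should cut the DNA tenfold and, in another tube, the potassium tenfold. The peaks that become more prominent belong to monomers. She should also melt and recool at 8 µM, following 295 nm at 0.2°C per minute, where hysteresis would point to multimers.

Whether a slow monomer-former stays single throughout electrophoresis remains an open question. So if dilution favours the monomer peaks and the melting curves overlap, her caption should read, "slowly migrating, predominantly monomeric in solution at 8 µM."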